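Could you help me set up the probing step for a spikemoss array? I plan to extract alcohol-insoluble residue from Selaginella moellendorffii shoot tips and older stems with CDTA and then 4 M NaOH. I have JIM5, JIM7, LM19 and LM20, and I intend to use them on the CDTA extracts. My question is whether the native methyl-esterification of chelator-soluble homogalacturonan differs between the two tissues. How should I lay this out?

Your choice of extract is right. In a survey of which pectins are present, you would also probe the NaOH extract, since it can carry most of a spikemoss's pectin signal, including that of JIM5. You are measuring native methyl-esterification, however, and alkali removes those esters. Binding after NaOH cannot tell you their original state.

Print replicate dilution series from equal starting masses, with both tissues on each array. Use one array per antibody, plus a control without primary antibody. Compare the unsaturated CDTA signals between tissues, and leave the alkali extracts out.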